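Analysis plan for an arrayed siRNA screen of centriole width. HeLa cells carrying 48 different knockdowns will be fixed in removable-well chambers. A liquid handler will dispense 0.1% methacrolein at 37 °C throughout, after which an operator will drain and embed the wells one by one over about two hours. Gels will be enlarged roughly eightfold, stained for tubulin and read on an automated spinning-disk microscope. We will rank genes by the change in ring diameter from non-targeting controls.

The dispensing schedule will be changed so that every well receives 7–10 minutes of methacrolein. Beyond that window, centrioles expand less than their gel, losing about 15% of their diameter by 20 minutes and about a third after hours. Embedding order would therefore masquerade as a knockdown effect, and normalizing to gel size would not remove it.

Additions will be staggered, with each well aspirated at eight minutes and immediately washed three times in PBS for 5 minutes each. Any waiting will happen after washing. Actual contact times will be logged, and wells outside the window will be repeated.

Controls will be placed at the beginning, middle and end of each run. For each, the mean diameter of about 20 end-on rings, divided by an independent native diameter for the same marker, must agree with the gel factor before genes are ranked.

Because support for this window is limited, a pilot will apply that check at 3, 7, 10 and 20 minutes. Final hits will also be plotted against processing order.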